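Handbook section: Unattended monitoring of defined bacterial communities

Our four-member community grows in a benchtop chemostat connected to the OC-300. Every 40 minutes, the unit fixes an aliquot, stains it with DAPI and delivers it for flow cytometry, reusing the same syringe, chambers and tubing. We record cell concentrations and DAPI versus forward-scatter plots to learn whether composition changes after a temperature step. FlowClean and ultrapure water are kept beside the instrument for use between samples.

1. **Prepare 1% FlowClean from 5 mL cleaner and 495 mL ultrapure water.** This step matters most. Although sold ready to use, it can produce false fingerprint shifts when neat or at 10%, probably through residue. Using it neat gains little over water in cell removal.
2. **Wash everything the sample touches after each measurement.** Include the cytometer connection, since cells can adhere anywhere along the route.
3. **Follow with two ultrapure water rinses.** These limit how much protease and detergent meets the next aliquot.
4. **Before a campaign, stain about ten alternating culture and water pairs per member.** Species differ, and this recipe has limited validation. Divide each blank's concentration by the preceding culture's and multiply by 100. Carryover near 1–4% is normal, so do not strengthen the wash to chase 0.1%.
5. **Compare plots against manual preparation and water-only washing.** They should agree within replicate variation, because low carryover does not rule out damage.
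6. **Flag populations at a few percent of their previous concentration.** They may have come from the last aliquot.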